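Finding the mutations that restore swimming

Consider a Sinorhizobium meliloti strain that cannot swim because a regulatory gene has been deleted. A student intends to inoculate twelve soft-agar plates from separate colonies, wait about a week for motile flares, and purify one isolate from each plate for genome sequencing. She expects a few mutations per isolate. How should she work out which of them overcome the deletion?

Most people would compare each isolate with its parent and credit the gene with the most hits. However, the plate also selects for better spreading in normal cells, so that count can favor a gene that mutates without the defect.

This happens in Listeria monocytogenes EGD-e. Escapers of an rsbX deletion carry mutations in the flagellar switch gene fliM, but so do isolates from wild-type colony edges. The probable suppressors are dispersed among several SigB stress pathway genes. Whether Sinorhizobium behaves similarly needs checking, and the first step below matters most.

1. Put several independent wild-type colonies through the same selection, matching medium, temperature, duration and edge picking. Wild type straight from the freezer cannot reveal adaptation to the plate.

2. Sequence these isolates, the independent escapers and both parents. If a recurrent candidate is already known, begin with just that gene in the controls.

3. Compare the backgrounds by gene, since the substitutions may differ. New mutations in selected wild type show that recurrence does not require the deletion. Their absence favors a mutant-specific role, though weakly if controls are few.

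4. Sort all the escapers' changes, including large deletions, into pathways. Look for different lesions that would counteract the defect in the same way. Give genes also hit in wild type lower priority, but keep them, because a real suppressor can benefit both strains.

5. Rebuild the pathway candidate and the shared mutation in the unselected mutant, each alone and both together. Put the shared mutation into wild type as well. Run the unmodified mutant alongside, and score while it is still nonmotile, before new mutants emerge.

The parental comparison suffices if one gene holds the only change in several independent, stable escapers, with deletions and rearrangements checked. With several changes per isolate, run the wild-type selection and assign suppression to the allele or pair that restores swimming early.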